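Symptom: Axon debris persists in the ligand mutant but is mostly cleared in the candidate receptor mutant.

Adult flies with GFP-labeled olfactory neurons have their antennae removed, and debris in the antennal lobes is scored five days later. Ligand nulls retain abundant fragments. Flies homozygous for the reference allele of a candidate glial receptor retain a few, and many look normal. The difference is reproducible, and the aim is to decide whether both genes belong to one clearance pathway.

Possible cause: The reference allele may still produce receptor. Even an allele long accepted as null can leave enough protein to conceal most of a gene's role. Unless protein loss is already verified in injured adult brains, resolve this before rejecting the candidate or looking for a redundant receptor.

Remedy: Work through the following steps. The third matters most, because the genetic comparison depends on it.

1. Read the molecular description of the allele. Be suspicious if it removes regulatory DNA but preserves the coding sequence. A strong embryonic phenotype does not establish that adult glia lack the protein.

2. Blot brains collected while clearance is under way. Run wild type and, where available, a confirmed null, so that faint products can be told apart from cross-reacting bands. Check the antibody's coverage, since one raised against the C terminus cannot reveal N-terminal fragments. Do not substitute total mRNA, which need not track protein loss.

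3. If the allele remains in question, obtain or generate a true null before investing in other genes. Remove the coding region or disrupt an essential exon present in every isoform. Verify protein loss in the new line too, as a CRISPR frameshift may leave a shorter isoform intact.

4. Injure age-matched wild type, reference mutants, verified receptor nulls and ligand nulls together. Record the proportion of brains with debris and the amount in each. Repeat with an independent axon marker. Rule out background effects with rescue, a second null or the null over a deficiency.

5. Choose the next experiment from that comparison. If both nulls retain similar debris equally often, the original difference requires no additional receptor. If the receptor null still clears more, test other candidates in combination with it. Avoid building those doubles with a partial allele, which can be enhanced by genes in the same pathway as well as parallel ones.

Limits: A match supports a common pathway but does not demonstrate binding or rule out a co-receptor. How much residual protein conceals varies with the gene and process, and step 4 measures it for yours.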